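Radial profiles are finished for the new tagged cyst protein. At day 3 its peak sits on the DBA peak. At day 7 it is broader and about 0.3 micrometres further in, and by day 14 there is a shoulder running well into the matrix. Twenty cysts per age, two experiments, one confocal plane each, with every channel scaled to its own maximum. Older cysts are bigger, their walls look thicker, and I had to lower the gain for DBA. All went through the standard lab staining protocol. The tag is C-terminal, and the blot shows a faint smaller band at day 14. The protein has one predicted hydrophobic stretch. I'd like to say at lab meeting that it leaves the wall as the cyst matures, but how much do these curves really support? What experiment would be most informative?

The curves support a broader, more inward tag signal in older cysts, but not departure from the wall. Check your protocol's detergent: Triton, or even 0.01% saponin throughout, can strip membrane proteins such as GRA5 from older cysts, mimicking inward movement. Yours may be susceptible, given its hydrophobic stretch.

Scaling to each maximum hides whether wall signal falls or matrix signal rises. Thicker walls and off-centre planes can also broaden profiles, and 0.3 micrometres is near your resolution. The shoulder could be newly secreted protein or a cleaved C-terminal fragment, as the smaller band hints.

1. Before the meeting, replot unscaled intensities wherever tag settings match, align to the DBA outer edge, exclude saturated images, and compare similarly sized cysts within each experiment.
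2. Most informative is comparing your protocol at each age with one 10-minute pulse of 0.01% saponin, followed by detergent-free buffers. A restored rim suggests extraction. Use equatorial planes from z-stacks, fixed settings and an untagged control.
3. Include a known matrix protein and stronger permeabilization, since the pulse limits access and can leave day-3 walls DBA-negative. Find cysts by transmitted light and a bradyzoite marker.
4. If the shift persists, tag the N-terminus too, after any signal peptide, then image and blot. An N-terminus remaining at the wall indicates cleavage. If both ends shift, test movement with a HaloTag pulse-chase from day 3.

At lab meeting, I'd say, "The C-terminal tag signal extends further into the matrix in older cysts, and we're testing whether that reflects detergent extraction, processing, new deposition or movement."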